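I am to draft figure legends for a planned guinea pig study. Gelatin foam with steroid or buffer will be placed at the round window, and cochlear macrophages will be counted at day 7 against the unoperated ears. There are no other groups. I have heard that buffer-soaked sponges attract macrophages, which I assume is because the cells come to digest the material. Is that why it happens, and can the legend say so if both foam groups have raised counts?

The part I can trust is that buffer-soaked collagen beside the rat spine raises macrophages in nearby ganglia and nerves above surgery alone at a week. The implant as a whole causes that excess. Digestion of the collagen is a reasonable guess at why, but the cells could equally be doing repair work or responding to acidic buffer. Counts would not choose among these.

I am also jumping to gelatin in a guinea pig ear, where our design cannot even show that the foam contributes. Every operated ear receives it, and the opposite ears lack both foam and surgery. To find out, we would need about five animals with the same middle ear exposure and no foam, counted blind at day 7 alongside the buffer group. ATF-3 would not substitute, as its early rise is similar with or without the spinal sponge.

I will leave digestion out. If both groups rise, the legend will read: "Macrophages per tissue area at day 7. Increases over unoperated ears represent the combined effect of surgery and implanted, solution-soaked foam."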